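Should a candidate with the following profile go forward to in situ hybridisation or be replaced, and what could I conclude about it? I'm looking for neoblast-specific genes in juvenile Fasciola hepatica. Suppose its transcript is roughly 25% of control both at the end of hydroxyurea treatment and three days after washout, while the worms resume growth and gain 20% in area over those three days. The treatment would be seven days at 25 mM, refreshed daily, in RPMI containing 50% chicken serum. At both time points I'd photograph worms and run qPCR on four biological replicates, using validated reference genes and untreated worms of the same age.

A fall to a quarter of control is what you might expect if hydroxyurea removed the cells expressing your gene. But after seven days, the treated worms will differ from their age-matched controls in more than neoblast number. They will also be smaller and less developed, while the controls have kept growing in serum. A gut or tegument transcript that rises with development could therefore look strongly depleted without ever being expressed in a neoblast. Validated reference genes correct for RNA input, but not for that difference in maturity, and four replicates would simply measure it reproducibly.

Washout ought to help separate these explanations. If neoblasts recover, a transcript specific to them should generally rebound, whereas a developmental transcript could stay low because the worms are still a week behind. It is tempting to read your renewed growth as recovery and discard the candidate.

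However, a 20% gain in area is only about 10% in each linear dimension. Enlargement of existing cells, recovery from drug stress or a change in flattening could produce that without replenishing the neoblasts. After a week at 25 mM, they may still be depleted three days later, in which case a real marker would stay at 25%. The photographs cannot tell you which has happened. Drug directly suppressing transcription is a less attractive explanation once it has been washed out, although lingering injury remains possible.

From this profile alone, you could conclude that the transcript is persistently reduced after hydroxyurea, but neither that it is neoblast-specific nor that it isn't. The missing comparison is cheap, because you will already have the cDNA.

Before making a probe, run established neoblast and proliferation markers, such as nanos and histone H2B, on those same samples. If they fall and then clearly rebound while your candidate stays flat, replace it, accepting a small risk of losing a marker of a slowly recovering subset. If they remain depressed alongside it, take it forward to in situ hybridisation. If they never fell, the treatment hasn't tested your candidate and needs correcting first.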